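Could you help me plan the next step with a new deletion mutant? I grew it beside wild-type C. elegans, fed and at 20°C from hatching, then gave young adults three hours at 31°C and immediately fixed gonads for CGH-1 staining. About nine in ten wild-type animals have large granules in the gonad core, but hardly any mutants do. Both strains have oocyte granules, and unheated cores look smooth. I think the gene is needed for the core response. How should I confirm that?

Go ahead and test whether restoring the gene restores the granules. Your interpretation is reasonable, and a rescue line, ideally with an independent allele, will separate the deletion's effect from that of a background mutation.

Responsive oocytes beside empty cores can also occur in normal worms raised at 24°C, a temperature often used to keep germline transgenes active. Yours developed at 20°C, and the wild type responded fully, so that explanation does not apply. Keep your present conditions.

1. Confirm the genotypes of the wild-type, deletion and rescue strains. Make sure tiar-1 is intact, since its loss produces this CGH-1 pattern.
2. Grow the strains side by side on ample food at 20°C, noting the incubator reading as usual.
3. Select mid-L4 larvae around two days after plating L1s, and allow another 18–20 hours at 20°C. Selecting by stage guards against any developmental delay in the mutant.
4. Submerge sealed, seeded plates at 31°C for three hours. Leave a matching plate of each strain at 20°C.
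5. Dissect and fix straight away, then stain for CGH-1. Granules dissolve within roughly four hours of recovery, so stagger the plates if dissection is slow.
6. Score coded images for large, small or absent core granules, with size limits taken from your existing heated and unheated wild-type images. Leave out perinuclear P granules and tally oocytes on their own.
7. Compare the proportion with large core granules across independent repeats. Heated wild type should stay near its present level, and no more than about one in twenty unheated animals should be positive.

If rescue restores the response, report that the gene is required for large CGH-1 core granules under this heat treatment. Whether it also protects fertility is a separate question.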